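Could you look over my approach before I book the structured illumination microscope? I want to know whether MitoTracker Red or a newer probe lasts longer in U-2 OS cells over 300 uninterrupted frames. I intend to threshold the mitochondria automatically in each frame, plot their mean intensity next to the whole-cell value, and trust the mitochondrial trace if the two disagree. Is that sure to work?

The ranking rule is sound. At 0.5 μM under this kind of imaging, MitoTracker Red appears in the endoplasmic reticulum (ER), which inflates its whole-cell value. Measuring within mitochondria exposes the hidden loss.

Automatic thresholding, though, is only the first thing to try. Overlay the masks on early, middle and late frames, and adjust them if they drop dim mitochondria or admit bright ER. Give off-target signal and swelling their own scores. Once the masks pass inspection, go ahead and let the mitochondrial trace settle any disagreement.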